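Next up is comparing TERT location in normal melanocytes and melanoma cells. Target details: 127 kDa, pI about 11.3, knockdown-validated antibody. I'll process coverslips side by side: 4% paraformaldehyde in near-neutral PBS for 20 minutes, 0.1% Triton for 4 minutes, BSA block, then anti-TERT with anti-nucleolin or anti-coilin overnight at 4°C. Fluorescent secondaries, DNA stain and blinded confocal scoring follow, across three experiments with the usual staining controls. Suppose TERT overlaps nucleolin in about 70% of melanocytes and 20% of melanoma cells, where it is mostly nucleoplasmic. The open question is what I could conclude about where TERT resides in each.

The obvious reading is that TERT is nucleolar in most melanocytes and mainly nucleoplasmic in melanoma cells, with a validated antibody, staining controls and blinded scoring behind it.

A pI of 11.3 makes TERT positively charged in PBS, so could it drift into the RNA-rich nucleolus during fixation? It would have to move freely before being crosslinked, and do so far more in melanocytes than in melanoma cells. However, TERT carries the same charge in living cells, and near-neutral fixative creates no new attraction. Paraformaldehyde crosslinks it before Triton opens the membranes. Both cell types also have RNA-rich nucleoli and receive identical treatment, and melanoma nucleoli are typically larger, so simple charge trapping should be at least as strong there. That is the opposite of the 70% versus 20% pattern.

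The straightforward reading holds. I could conclude that TERT localises to nucleoli in about 70% of these melanocytes, whereas in the melanoma cells it resides mostly in the nucleoplasm, with nucleolar localisation in only about 20%.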